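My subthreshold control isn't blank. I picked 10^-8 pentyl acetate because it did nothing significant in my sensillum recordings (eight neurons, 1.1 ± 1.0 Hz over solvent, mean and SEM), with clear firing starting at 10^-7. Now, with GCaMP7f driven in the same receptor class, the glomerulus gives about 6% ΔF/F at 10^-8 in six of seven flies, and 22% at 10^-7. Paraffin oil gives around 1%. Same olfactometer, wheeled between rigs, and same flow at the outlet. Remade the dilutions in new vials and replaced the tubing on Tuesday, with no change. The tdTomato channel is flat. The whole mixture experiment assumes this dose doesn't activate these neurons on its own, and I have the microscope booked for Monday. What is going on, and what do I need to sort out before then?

Most likely 10^-8 really does activate these neurons weakly. Your recordings give a 95% confidence interval of roughly -1.3 to +3.5 Hz, so they never excluded a small response. A glomerulus pools the terminals of dozens of neurons, and GCaMP integrates over time, so an extra spike or two per second can show up there while being lost in one neuron's spontaneous firing.

The oil control, fresh vials, new tubing and flat tdTomato make contamination and movement unlikely. The remaining alternative is that more odour reaches the antenna under the microscope, so match the outlet distance, angle and exhaust between rigs, and compare with a PID at a higher dose if you have one. Either way, you need to choose the dose in the imaging preparation.

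Before Monday, make fresh dilutions in half-log steps from 10^-10 to 10^-8, and decide what counts as blank, for example an upper confidence limit within 2% ΔF/F of oil. That margin should be well below the mixture effect you want to detect. Run the series in five or six flies, with about five repeats per dose, interleaved oil trials and 10^-7 last as a positive control. Draw the ROIs on tdTomato so that you don't select for noise. My first guess would be 10^-9. If you can't get on the scope earlier, carry both 10^-9 and 10^-10 through Monday's experiment.

I'd also give every fly oil, each component alone and the mixture, with total flow matched. You can then test the mixture against the measured component responses, which is your fallback if no useful dose is silent. Because both the dose-response curve and GCaMP are nonlinear, exceeding their sum doesn't by itself show an interaction, so include pentyl acetate mixed with itself as a comparison. If your claim strictly requires no activation, drop 10^-8 and report the lower dose as undetectable within your stated margin.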